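Some bacteria wear a sugar capsule so loose that it probably comes off during washing, and they stain weakly when alive. Dilute formalin, although it attacks chemical groups in the capsule, can leave them staining strongly with antiserum.

In expansion microscopy, brain sections are set in gel and digested overnight with protease. Adding antibodies afterwards sounds pointless, but can strengthen the image, possibly because surviving binding sites become exposed. Both assays need only some recognisable part of their target to persist.

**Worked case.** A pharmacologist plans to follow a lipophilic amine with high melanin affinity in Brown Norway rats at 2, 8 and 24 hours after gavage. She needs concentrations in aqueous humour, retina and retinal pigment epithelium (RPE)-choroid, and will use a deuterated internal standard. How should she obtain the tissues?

Her choice turns on whether a helpful treatment will remove the thing being measured, and intuition tends to exaggerate such losses. Her helpful treatment is fixation, and her apparently vulnerable target is the drug. Avoiding fixative leaves pigment stuck to the retina. If RPE-choroid is a hundred times richer in drug, 1% contamination doubles the retinal value.

The analogy is incomplete, since a small molecule might simply diffuse away. That little is lost from pigmented eyes is an unexplained observation with narrow support, and albino cornea and posterior tissue can read a third to a half lower, possibly through leaching or swelling. She should therefore first compare the unseparated back of the eye between fixed and fresh partners.

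If they agree, she should fix briefly for the cleaner separation. She draws the aqueous in situ, enucleates, and gives the globe 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature. She then removes the front of the eye, quarters the cup, lifts the retina and peels RPE-choroid from sclera.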